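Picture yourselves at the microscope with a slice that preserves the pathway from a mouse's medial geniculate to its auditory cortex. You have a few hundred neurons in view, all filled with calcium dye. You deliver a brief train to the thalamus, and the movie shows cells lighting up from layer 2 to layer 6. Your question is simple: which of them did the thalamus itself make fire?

Most of that glow comes from cortex exciting itself in what we call an UP state, and your movie is too slow to sort it out. Now, everyone reaches for the current knob. But igniting the network may take only a few excitable cells, so it often happens at currents too weak for most direct spiking. Dial away the burst, and you have dialed away your answer.

So leave the input strong. Find a current where four pulses at 40 Hz produce UP states trial after trial. Then bring calcium chloride to about 4 millimolar and magnesium chloride to 4.2, leaving out phosphate and sulfate. Ask two things. Have the bursts gone from your layer 5 recording? Is the early field potential the same size? With two yeses, map in that solution, averaging at least nine trials. If bursts remain, ease the current down and retest both baths.

You have raised spike threshold, so some targets will hide, and you still need patch recordings to establish monosynaptic timing. Also, this recruitment order rests on sparse evidence. Step through the currents and check it yourselves.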